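Picture a two-centimetre opening in a young minipig's skull. Over months the bone remodels and the brain tilts relative to it, so labelled cortex near the outer edge ends up hidden, as though expression had failed. The general point is that a window fixed to one structure needn't keep showing the same part of another.

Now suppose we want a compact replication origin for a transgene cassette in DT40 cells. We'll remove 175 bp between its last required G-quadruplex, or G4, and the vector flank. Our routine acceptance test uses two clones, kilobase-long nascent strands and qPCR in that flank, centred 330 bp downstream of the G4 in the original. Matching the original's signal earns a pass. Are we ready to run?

Notice that our window is attached to one landmark and our target to another. Let those slide, and a different view gets reported as different biology. The flank is our skull, and the peak of nascent strands is our brain. But whereas the pig's label disappears, our amplicon moves to 155 bp and sees more. A weakened cassette could pass.

So, not yet. Even with long strands, a move this small can roughly double the signal, though that size rests on little evidence. Move the compact version's amplicon 175 bp further into the flank, back to 330 bp. Calibrate each pair on genomic DNA from its own line, normalise to a strong endogenous origin, and award the pass only at matched distance.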